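A blank lane on a western blot is easily misread as absent protein. Yet an antiserum raised against an unmodified peptide can overlook the same protein carrying a nearby fatty acid, possibly because the fat hides its binding site. An antibody against a distant site reveals the protein. In general, a negative result excludes only those forms that the reagent is able to see.

**Worked case**

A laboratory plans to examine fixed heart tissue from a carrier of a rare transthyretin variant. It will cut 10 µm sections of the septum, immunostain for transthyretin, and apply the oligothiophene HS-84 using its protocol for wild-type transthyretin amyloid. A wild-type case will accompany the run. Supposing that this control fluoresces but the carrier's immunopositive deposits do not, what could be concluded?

The control and the specimen contain different forms of the protein, and a change of form can remove a binding site while leaving the material in place. The wild-type case corresponds to the unmodified protein on the blot: it shows only that the reagent works on familiar material. Dark deposits might be nonamyloid, or amyloid that HS-84 cannot label. Reporting the former could mean a missed diagnosis.

For this variant, that is only a suspicion, but such failure occurs with prion protein. HS-84 and pFTAA stain plaques of the A117V variant, whereas in F198S cerebellum they can leave thioflavin S-positive cores unlit and mark a border that is probably amyloid-β.

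Never classify a deposit as nonamyloid on oligothiophene staining alone. Stain adjacent sections with thioflavin S and Congo red, locate the deposits by immunostaining, and score centres and edges separately. If these dyes demonstrate amyloid where HS-84 is dark, report amyloid and abandon HS-84 for this variant.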